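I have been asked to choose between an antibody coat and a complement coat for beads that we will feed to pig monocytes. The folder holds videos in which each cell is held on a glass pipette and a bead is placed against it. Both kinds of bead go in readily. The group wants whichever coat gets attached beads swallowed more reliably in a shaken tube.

These videos cannot settle it. Coats can tie under pipette delivery even when one leaves many bound beads outside in suspension. That happens with neutrophils, so I should check our monocytes. I will mix cells freely with fluorescent beads at matched coating densities, chill, split, and quench external fluorescence in one half. From background-subtracted means over all monocytes, quenched (Q) and unquenched (U), the internalized fraction is (Q/U − r)/(1 − r), where r is the same ratio for free beads. That fraction will decide, and the videos can describe mechanics.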